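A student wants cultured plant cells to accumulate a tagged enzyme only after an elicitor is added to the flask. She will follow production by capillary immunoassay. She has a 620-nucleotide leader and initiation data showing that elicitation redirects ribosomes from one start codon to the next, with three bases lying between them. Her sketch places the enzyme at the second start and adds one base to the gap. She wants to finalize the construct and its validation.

Give the first start a strong Kozak context and add about 15 nucleotides of spacer, while keeping the frameshift.

**Question 1. Why does she need both additions?**

Her extra base turns the first start into a decoy, but only for ribosomes that initiate there. The rest continue scanning and can make enzyme in untreated flasks. A stronger context captures more of them, and extra spacing further reduces background, yet either alone can leave detectable expression. Protecting the native junction for the sake of induction may be unnecessary, because elicited bypass can continue with a strong decoy and without the gene's downstream coding region.

**Question 2. How should she build the cassette?**

She should use the whole leader, since the portion nearest the starts may not switch alone. Directly before the first start, she places an adenine-rich consensus context with a purine at −3. Between the starts, she keeps the three native bases and adds five histidine codons plus the frameshifting base. The total is 19, which is not divisible by three. Finally, she checks that no extra start has appeared and that the decoy frame has no stop before the enzyme begins, since termination there could allow reinitiation.

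**Question 3. How will she know that it works?**

She should assay the combined cassette beside frameshifted versions with neither addition, context alone and spacer alone, under mock and elicitor treatment. In-frame counterparts serve as positive controls. Protein should rise from a negligible baseline while mRNA does not. Stable transformants are preferable, because agroinfiltration might itself elicit a response. Persistent background or poor induction calls for adjusting the context and changing spacer length by multiples of three.

These checks matter because the evidence is mostly qualitative and concerns one leader of unknown mechanism. If hers depends on upstream open reading frames or a downstream hairpin, she should preserve them, and the recipe may not transfer.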